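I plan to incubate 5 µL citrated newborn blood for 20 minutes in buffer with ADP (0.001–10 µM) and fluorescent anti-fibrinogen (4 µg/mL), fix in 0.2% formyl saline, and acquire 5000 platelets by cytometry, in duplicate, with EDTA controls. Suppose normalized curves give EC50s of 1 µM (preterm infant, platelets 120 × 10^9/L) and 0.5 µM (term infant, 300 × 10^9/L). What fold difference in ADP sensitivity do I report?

A platelet entering the buffer meets ADP within seconds, activates its integrins and accumulates fibrinogen and antibody until fixation. Some desensitization occurs over 20 minutes, but both samples follow the same clock.

The term platelet has 2.5 times as many neighbours, which might compete for reagents. The tubes hold about 0.6 and 1.5 million platelets, carrying roughly 0.08 and 0.2 pmol of integrin against roughly 15 pmol of plasma fibrinogen. Neither platelet experiences a shortage. Antibody availability depends mainly on that soluble fibrinogen, and ADP near the EC50 outnumbers its receptors by thousands to one. Competition would also make the term sample look less sensitive, opposite to the result.

Neighbours could instead amplify the response through secreted ADP or thromboxane. However, in diluted, unstirred blood, platelets rarely make sustained contact, and ADP alone elicits little secretion. Supplying the extra 0.5 µM or so needed to explain the shift is unlikely. Each platelet is then measured individually, so the lower count mainly lengthens acquisition.

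The result to report is a twofold higher ADP EC50 in the preterm sample (1 versus 0.5 µM), meaning half the sensitivity for this pair of infants, with no correction for platelet count.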